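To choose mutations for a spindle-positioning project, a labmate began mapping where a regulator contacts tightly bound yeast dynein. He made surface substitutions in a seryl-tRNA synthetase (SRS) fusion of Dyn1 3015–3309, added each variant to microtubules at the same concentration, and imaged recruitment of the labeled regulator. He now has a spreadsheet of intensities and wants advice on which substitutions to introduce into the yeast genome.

He should postpone the strains, because his parent construct represents the wrong state. Its stalk behaves as the weak 89:82 register, four residues away from 85:82. This can suppress recruitment before any mutation is made, leaving little signal to lose. A substitution that merely weakens microtubule attachment will also resemble a lost contact.

He should rebuild the panel in a strong-binding background. For sites in the globular domain, he can join Dyn1 3097–3220 directly between 23 outgoing and 29 returning residues of SRS's coiled coil. If stalk contacts are possible, he should use 3019–3309, disulfide-linked through K3077C/A3250C and kept free of reductant.

Each variant then needs an affinity measurement, fitting fraction bound = Bmax × T/(Kd + T) with polymerized tubulin T in excess. The unmutated graft should be near 1 µM.

After excluding regulator binding to microtubules or SRS alone, he should titrate each fusion at fixed regulator concentration. Good candidates preserve microtubule affinity but reduce recruitment at matched occupancy. He should confirm those in the whole motor domain before editing yeast.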